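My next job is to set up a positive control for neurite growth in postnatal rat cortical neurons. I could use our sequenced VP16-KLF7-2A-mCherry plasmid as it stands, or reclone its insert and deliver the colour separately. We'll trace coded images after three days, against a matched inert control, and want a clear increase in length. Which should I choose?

Expecting long neurites could bias my tracing, but the images will be coded. The more interesting matter is that the active protein and its label come from one reading frame. That can weaken a protein while leaving the fluorescence convincing, so a design borrowed from a relative can mislead. KLF6 is such a case: upstream of 2A-mCherry it can lose most of its growth effect, for reasons unknown, and is better used untagged, four parts to one of a separate reporter plasmid.

For that to trouble me, though, I'd need a protein that fails in this arrangement, or one whose tolerance I was merely assuming. Mine is VP16-KLF7 itself, which is known to promote neurite growth upstream of 2A-mCherry. I'm borrowing nothing from a relative, and promoting growth is all that a positive control has to do. I'll use the existing plasmid and trace the red cells.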